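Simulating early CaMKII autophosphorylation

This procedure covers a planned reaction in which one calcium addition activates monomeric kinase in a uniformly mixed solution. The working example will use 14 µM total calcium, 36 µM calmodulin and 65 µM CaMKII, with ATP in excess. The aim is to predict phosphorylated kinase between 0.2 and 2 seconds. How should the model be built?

A quick answer based on equilibrium loading, with only four-calcium calmodulin binding kinase, can sit about two orders of magnitude above the lobe-resolved prediction. Build the following scheme in full, since that gap belongs to the shortcut as a whole.

1. Give each lobe zero, one or two ions, making nine free and nine kinase-bound states. The lobes load at different speeds, and partly loaded calmodulin also binds kinase.
2. Write mass-action rates constrained by dissociation data and microscopic reversibility, so that binding cycles remain thermodynamically consistent.
3. Set phosphorylation in paired subunits near 1 per second for full calmodulin and 10 to 20 times lower for one loaded lobe, which activates less strongly.
4. Conserve 14 µM calcium across all species, because nothing replenishes it.
5. If computation is costly, load each lobe's two ions together. This four-state kinetic version stays within about twofold of the nine-state one.
6. Check against measured autophosphorylation, since comparing models cannot establish absolute yield.
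7. Keep the kinetic model unless the shortcut, configured as you would use it, matches at your sampling times.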